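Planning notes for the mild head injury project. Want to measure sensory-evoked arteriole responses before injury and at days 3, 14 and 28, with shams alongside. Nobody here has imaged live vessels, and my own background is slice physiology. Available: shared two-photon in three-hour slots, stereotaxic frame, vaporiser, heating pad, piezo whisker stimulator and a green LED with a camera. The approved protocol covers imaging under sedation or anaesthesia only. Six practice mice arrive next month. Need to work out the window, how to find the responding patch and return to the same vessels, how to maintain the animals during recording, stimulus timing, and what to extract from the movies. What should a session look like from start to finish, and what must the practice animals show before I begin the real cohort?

I'd use a chronic window over barrel cortex, map with the green LED, and follow the same arterioles under medetomidine sedation or about 1% isoflurane alone, with doses agreed with your vet.

Implant a 3 to 4 mm coverslip and headplate about 1.5 mm posterior and 3 mm lateral to bregma, then allow three to four weeks before baseline. A reinforced thinned skull is better if the injury needs a closed skull, at the cost of depth. Settle the impact site first, because hardware changes the mechanics, and learn the surgery in an experienced lab.

A session takes about two hours:

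- Induce with isoflurane, apply eye ointment and hold at 37°C. Give medetomidine, typically 0.3 mg/kg subcutaneously followed by 0.6 mg/kg/h, and reduce isoflurane to 0.5% or less. With isoflurane alone, stay near 1% and expect later peaks, as responses can shrink above roughly 1.5%. Log breathing and oxygen saturation, and start recording at a fixed delay of about 30 minutes.
- At the first visit, stimulate contralateral whiskers under green light and average 20 trials. The patch that darkens is your target. Photograph its vessels as your map.
- Inject about 50 µl of 2.5% 70 kDa fluorescent dextran intravenously. Pick four to six arterioles, confirmed by flow diving into cortex, and save reference stacks.
- Record at 5 Hz or faster, with 5 s of baseline and 5 s of 5 to 10 Hz stimulation, repeated every 45 s for 10 to 15 trials per field.
- Reverse any medetomidine with atipamezole and recover the mouse somewhere warm.

Avoid borrowing chlorprothixene from calcium imaging protocols, since it can suppress dilation in auditory cortex and could hide an injury effect. These drug effects vary between labs and may differ in barrel cortex, so test your regimen in the practice mice, then keep it identical throughout.

After motion correction, extract full width at half maximum, then baseline diameter, peak percentage dilation, onset and area under the curve. Analyse blind, with the mouse as the unit.

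Use two practice mice for surgery and sedation, and four to rehearse the whole schedule. Before starting, I'd want windows clear through day 28, the same vessels found every time, dilations of roughly 10% or more, flat no-stimulus trials, and day-to-day variation well below your expected effect. Confirm that the window survives an impact too, if your approval allows.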